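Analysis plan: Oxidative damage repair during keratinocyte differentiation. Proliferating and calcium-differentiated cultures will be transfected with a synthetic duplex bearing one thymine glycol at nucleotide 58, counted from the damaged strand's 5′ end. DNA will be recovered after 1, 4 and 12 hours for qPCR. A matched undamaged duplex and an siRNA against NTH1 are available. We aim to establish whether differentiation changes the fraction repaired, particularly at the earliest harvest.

**Primary assay.** The test primer will overlap the lesion, with its penultimate A opposite nucleotide 58 and its 3′ end opposite 57, the +1 position. All reactions will use Taq without proofreading activity. These two choices matter most and should separate damaged from intact DNA by around five to six cycles. A conventional primer ending several bases early permits enough bypass to obscure low, early repair. Proofreading enzymes are excluded because they reduce separation to roughly one cycle, possibly by trimming the primer.

**Qualification.** Support for +1 is limited to a narrow sequence context. We will therefore compare −1, 0, +1 and +2 on pure templates and adopt the largest separation compatible with efficient amplification of the control. Known mixtures must resolve the anticipated repair levels.

**Conditions.** The complementary strand will be 3′-blocked and lack the other primer's site so that it contributes no signal. To improve separation, annealing will fall from 64 to 60 °C over ten cycles and remain at 60 °C for thirty. Input will be titrated between 1 attomole and 1 femtomole to avoid false positives and amplification during touchdown. A single 3′ locked nucleic acid, which slows amplification, will be added only if separation is inadequate.

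**Calculation.** Every sample, including undamaged controls processed alongside, will also be measured at a lesion-free reference on the same molecule.

- ΔCt = Ct(test) − Ct(reference).
- ΔΔCt = ΔCt(sample) − ΔCt(undamaged control).
- Apparent repair is f = 2^(−ΔΔCt), provided doubling is nearly perfect.
- The endpoint is (f − b)/(1 − b), with b measured on untreated damaged duplex.

**Interpretation.** NTH1 knockdown should lower the endpoint. Cultures will be compared within a passage, since readings can move several cycles between passages. Conclusions will apply to recovered synthetic DNA and will not be extended to chromatin.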